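When breast cancer cells barely respond to estradiol, it is easy to blame estrogen already in the serum. The likelier culprit is medium left unchanged for days, in which secreted factors probably collect and blunt the response. Daily replacement strengthens it. Whatever a system sheds can act back on it unless carried away.

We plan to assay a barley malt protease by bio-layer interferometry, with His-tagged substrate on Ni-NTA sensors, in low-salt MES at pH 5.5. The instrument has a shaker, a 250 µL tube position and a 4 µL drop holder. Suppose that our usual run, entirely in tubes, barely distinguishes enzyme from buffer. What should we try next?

Before adding more enzyme, consider the liquid around a surface that can shed material. A small volume keeps that material concentrated, while a large one dilutes it away. Here acid loosens the tag, and intact substrate escaping into the tube could swamp slow cleavage. Unlike the cultures, this assay may benefit from accumulation, since tagged protein can reattach and untagged fragments cannot.

In high-salt acetate-phosphate at this pH, substrate leaches in a tube, but net loss essentially stops in a drop, probably through rebinding. MES needs its own check. After loading, wash for 60 seconds in the tube and 30 seconds in a fresh 4 µL drop, then substitute a drop of protease. Run buffer alone the same way. It should stay level, and if it still falls, change the capture chemistry.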